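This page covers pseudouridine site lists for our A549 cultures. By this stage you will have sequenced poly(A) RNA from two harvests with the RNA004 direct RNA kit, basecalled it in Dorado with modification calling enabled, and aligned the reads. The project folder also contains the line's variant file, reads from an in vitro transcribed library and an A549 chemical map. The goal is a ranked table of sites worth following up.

1. Switch off any U-to-C mismatch filter. It is inherited from RNA002, and RNA004 often reads pseudouridine as U. Demanding even 10% mismatch can discard a completely modified site.

2. Remove genomic variants, and never add C calls to the modified count. A C may come from a different allele or a misplaced read.

3. Require at least 20 valid reads, because small counts give unstable fractions. Count only reference-matching reads that Dorado classifies as modified or canonical.

4. Look up the reference 9-mer centred on each site, since the pore model covers nine bases. Measure its false-positive rate, f, in the in vitro library with the same model and thresholds. That RNA is unmodified, so its calls reveal background. Without this control, calls remain provisional.

5. Compute modified/valid − f, keep values of 20% or more, and sort by them. This removes calls that background explains.

6. Estimate chance passes, because large screens accumulate them. For n valid reads, round n(0.20 + f) up to get k. Multiply the binomial probability of at least k false calls by the positions screened. Systematic errors are not included.

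7. Flag low coverage, low-complexity sequence and sites within five bases of another putative modification as uncertain, because the signal is harder to assign. Test high-mismatch sites with little Dorado signal separately, as their cause is unclear.

8. Award high confidence only to passing sites with independent support, such as the A549 map. Compare harvests too, but remember that artefacts also replicate. Overlap with chemical maps can be small, and absence from one proves no error.

9. Verify important sites with paired modified and unmodified oligonucleotides. Other laboratories have obtained mixed results, few contexts have been tested, and accuracy at partial occupancy is unknown.

10. Recalibrate after model changes, since background can shift. Do not use this page for RNA002 reads.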